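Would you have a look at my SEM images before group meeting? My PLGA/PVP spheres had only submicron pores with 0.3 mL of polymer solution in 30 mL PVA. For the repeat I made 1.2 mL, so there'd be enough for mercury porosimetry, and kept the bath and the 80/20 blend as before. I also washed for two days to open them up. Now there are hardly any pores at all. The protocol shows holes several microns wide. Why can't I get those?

My best bet is that your two batches fell either side of the right oil-to-water ratio, though no images came through. Assuming you use dichloromethane, 30 mL of water dissolves only about 0.4 mL, and micron pores tend to need a narrow window somewhat above that. Probably 0.3 mL hardens before the PVP domains can grow, while 1.2 mL stays liquid long enough for PVP to escape.

1. Aim for 2–2.5% v/v first, using 0.6–0.75 mL in 30 mL of PVA, or your 1.2 mL in 50–60 mL. The window may shift with your polymer and mixing.
2. Long washing can close pores, because wet PLGA softens, especially near body temperature. Wash cold for a few hours, then freeze-dry.
3. Check PVP molecular weight, PLGA grade and total concentration against the protocol, since all affect domain size. If they match and you need larger pores, hold the ratio at 2% and try 70/30 and 60/40.

To find your window and separate the first two causes, run 0.45, 0.6, 0.75 and 0.9 mL in 30 mL baths, and image each after a brief wash and after two days. Pores that vary with volume implicate the ratio, while pores that disappear implicate washing. Fracture some spheres too, since a skin can hide a porous interior.

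If the holes stay small, switch to a double emulsion with 5% ammonium bicarbonate inside. Hold off on porosimetry until SEM looks right, pool batches if you need more, and remember that it also counts gaps between spheres.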